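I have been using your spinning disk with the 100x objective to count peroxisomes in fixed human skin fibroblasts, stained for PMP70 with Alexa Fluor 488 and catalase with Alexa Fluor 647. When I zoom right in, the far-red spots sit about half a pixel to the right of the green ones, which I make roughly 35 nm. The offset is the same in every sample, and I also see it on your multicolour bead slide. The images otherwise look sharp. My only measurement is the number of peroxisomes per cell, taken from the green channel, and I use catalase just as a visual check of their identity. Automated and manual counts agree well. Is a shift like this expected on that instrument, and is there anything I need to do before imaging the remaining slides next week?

Yes, a shift of about 35 nm between green and far-red is normal for a 100x spinning disk, and you don't need to do anything before next week. It usually comes from slight residual chromatic aberration or small alignment differences between the channels. Seeing the same offset on the beads confirms that it comes from the optics.

It can't affect your counts, because those use only the green channel. It is also well below the resolution of roughly 250 nm, so the catalase and PMP70 spots will still overlap clearly for your identity check.

Image the remaining slides with the same settings. If you ever want a perfectly aligned overlay for an enlarged figure, your bead image will give you the correction.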